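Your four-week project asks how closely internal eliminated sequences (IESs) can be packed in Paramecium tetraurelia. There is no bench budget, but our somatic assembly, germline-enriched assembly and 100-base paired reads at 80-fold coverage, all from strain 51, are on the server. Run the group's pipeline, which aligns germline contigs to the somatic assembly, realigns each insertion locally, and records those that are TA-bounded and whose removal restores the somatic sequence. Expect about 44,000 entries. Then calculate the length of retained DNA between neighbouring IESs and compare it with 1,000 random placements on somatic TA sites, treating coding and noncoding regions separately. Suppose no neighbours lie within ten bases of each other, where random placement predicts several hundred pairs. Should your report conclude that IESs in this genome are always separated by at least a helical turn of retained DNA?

Zero pairs against several hundred expected cannot reasonably be chance. A shortage of available sites is also a poor explanation, since the randomization uses real TA positions and treats coding and noncoding DNA separately. Incomplete germline assembly would lose some IESs, but general losses would thin out pairs at all spacings without emptying one interval.

The alignment step, however, depends directly on spacing. When two IESs flank a long retained segment, that segment anchors the alignment and two insertions are reported. As it shrinks, the reward for matching it falls while the cost of opening a second gap stays fixed. Lowering the gap penalty would preserve short anchors but fragment genuine single insertions, whereas raising it merges neighbours. With typical scoring, the changeover can fall at several bases to around ten, just where the apparent exclusion lies. In such AT-rich DNA, a short spacer may also match almost equally well at the edge of one long insertion.

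The final filter does not resolve this. A merged insertion that fails to restore the somatic sequence is discarded, losing both IESs, while one that passes is counted as a single IES. Either way, the close pair disappears. Local realignment faces the same scoring tradeoff, and 80-fold coverage improves the sequence without changing how it is parsed. Interference between excision complexes could produce a real minimum spacing, but this catalogue might look the same with or without it.

The report should therefore not draw that conclusion from this result. That judgement is firm, although the blind spot remains a risk until tested. The next step is to plant pairs of known IESs into somatic sequence at spacings from zero to about thirty bases and run the unchanged pipeline on these synthetic contigs. The report should state that no close pairs were detected, and claim depletion only at spacings where planted pairs are reliably recovered.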